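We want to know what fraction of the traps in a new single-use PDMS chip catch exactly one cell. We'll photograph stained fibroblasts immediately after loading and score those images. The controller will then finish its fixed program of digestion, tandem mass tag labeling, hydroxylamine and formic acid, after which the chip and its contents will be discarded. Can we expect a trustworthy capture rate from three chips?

Your program runs a tube recipe against a different wall material, where side reactions can spoil whatever is measured afterward. Indeed, hydroxylamine followed by formic acid can make PDMS channels bubble and darken, perhaps through breakdown of the quencher. That can obscure chambers and displace peptides, so anyone collecting them should quench for an hour in 50 mM Tris instead.

To bias your count, though, the damage would have to precede the photographs or carry into another run. Your images are saved before either reagent arrives, and each loading uses a new chip. Bubbles may well appear later, but they cannot change the recorded occupancy.

Run the program as it stands. Score each trap as empty, single or multiple, and report the single-cell fraction for each of the three chips.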